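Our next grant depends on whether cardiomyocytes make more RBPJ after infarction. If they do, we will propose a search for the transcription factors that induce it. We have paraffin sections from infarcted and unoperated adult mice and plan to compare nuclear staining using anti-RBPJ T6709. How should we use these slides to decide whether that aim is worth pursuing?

First establish whether the amount of protein changes, which T6709 alone cannot tell you. Its staining correlates with Notch activation, so it tends to be nearly absent at rest and strong after infarction even when RBPJ abundance barely moves. You could build an aim around induction that never occurred.

Stain adjacent sections for total RBPJ, for example with Cell Signaling's rabbit monoclonal D10A4. Use pH 9 heat retrieval, block in 5% BSA, and start at 1:300 overnight at 4°C. Identify myocytes with mouse anti-α-actinin, and process and image both groups identically without saturating the signal.

If total RBPJ is similar between groups while T6709 rises, redirect the aim toward Notch activation and confirm that with target gene expression. If total RBPJ also rises, verify the increase by an independent quantitative assay before searching for regulators.

The support for this antibody distinction is qualitative, and findings differ among laboratories. Your paired sections from unoperated hearts will show whether it holds in your material.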